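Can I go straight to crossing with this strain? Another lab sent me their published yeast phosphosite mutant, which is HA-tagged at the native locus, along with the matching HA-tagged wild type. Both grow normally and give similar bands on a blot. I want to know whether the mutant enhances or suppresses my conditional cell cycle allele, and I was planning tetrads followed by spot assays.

Make an untagged version first. Amplify just the mutated region, introduce it scarlessly at the native locus of your own wild type, and sequence the full gene, including the stop codon. Then cross.

Your matched control cannot reveal an effect that needs HA and the mutations on the same protein, and such effects can invert the answer. Untagged net1-6cdk relieves mitotic exit network defects, whereas its TEV-9Myc form reportedly worsens them. That lone example is partly unpublished, so if you want to know about your own tag, cross your two HA strains in parallel.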